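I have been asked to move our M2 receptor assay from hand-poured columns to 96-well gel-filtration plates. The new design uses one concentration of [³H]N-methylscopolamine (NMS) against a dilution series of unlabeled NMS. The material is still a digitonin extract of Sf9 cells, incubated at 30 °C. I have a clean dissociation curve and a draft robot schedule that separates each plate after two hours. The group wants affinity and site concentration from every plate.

Two hours puts this particular extract on the falling side of a binding overshoot. NMS binding peaks around 20 minutes and only levels off by about 9 hours, apparently as sites shift to lower affinity. That happens in the incubation well, so changing the separation hardware cannot remove it. Competing with unlabeled NMS is just saturation at changing specific activity, and an early reading will still exaggerate affinity, site concentration, or both. My dissociation curve cannot warn me, because it can stay single-exponential despite all this.

I will reschedule separation for 15 hours. Before committing, I will run wells at total NMS concentrations below, near, and above the expected Kd of roughly 10 nM, with blanks. I need several readings in the first hour, followed by 3, 6, 9, 15, and 21 hours.

If the last three agree at a nonzero level for every concentration, the schedule stands. If they keep dropping, I have inactivation to investigate. Finally, the endpoints should fall on an independent 15-hour saturation curve once I correct for isotope dilution.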